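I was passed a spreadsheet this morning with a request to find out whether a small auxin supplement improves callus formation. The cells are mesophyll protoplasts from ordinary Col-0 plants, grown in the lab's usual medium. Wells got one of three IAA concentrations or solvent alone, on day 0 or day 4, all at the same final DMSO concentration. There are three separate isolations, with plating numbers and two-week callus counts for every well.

These cells are plain Col-0, and the extra auxin comes from a pipette. That settles my choice of control. Had the auxin come from an inducible biosynthesis gene, I would worry that expression without inducer was already boosting callus in the solvent wells, and I would need wild type under every treatment to see it. With no construct present, nothing can leak. Native auxin and the medium hormones are a background common to all wells, so solvent really does mean no supplement.

I'll go ahead with treated versus vehicle. First I'll convert counts to calli per protoplast plated, keeping one value per well. Then I'll fit dose, day and their interaction, with isolation as a block. Each IAA concentration gets compared with the solvent well from its own day, with Holm adjustment across the six contrasts.

I'll keep dose categorical because auxin can help at one concentration and hinder at a higher one. My reply will show both days' curves with confidence intervals, which may be wide with only three isolations.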